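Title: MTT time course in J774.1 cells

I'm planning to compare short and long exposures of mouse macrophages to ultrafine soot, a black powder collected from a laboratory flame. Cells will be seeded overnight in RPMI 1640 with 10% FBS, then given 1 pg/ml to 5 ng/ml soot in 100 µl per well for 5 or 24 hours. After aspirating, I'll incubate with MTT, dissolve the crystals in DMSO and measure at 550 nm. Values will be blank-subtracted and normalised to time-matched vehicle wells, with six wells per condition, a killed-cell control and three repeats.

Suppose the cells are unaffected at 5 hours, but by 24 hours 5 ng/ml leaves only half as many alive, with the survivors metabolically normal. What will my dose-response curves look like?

The 5-hour curve will be flat at about 100% of vehicle. The 24-hour curve will fall to about 50% at 5 ng/ml, presumably from near 100% at the lowest doses. Your scenario fixes only that top point, so the decline could be gradual or confined to the last dose or two, and you may not see a lower plateau. The killed-cell control should sit near zero at both times.

MTT signal is roughly the number of living cells multiplied by the amount of dye each reduces. Half as many cells with normal metabolism will make about half as much formazan, provided the vehicle wells are within the assay's linear range. Growth between 5 and 24 hours will raise the raw vehicle absorbance, but normalising to time-matched wells takes care of that.

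Since soot is black and macrophages ingest it, some could survive aspiration and add absorbance at 550 nm, making the cells look healthier than they are. The amount is what settles this. Your top dose is 5 ng/ml in 0.1 ml, or just 0.5 ng per well. Taking a rough extinction of 10 m² per gram and a well area of 0.32 cm², that would contribute about 0.0001 absorbance units even if every particle stayed behind. Healthy wells typically read around 0.5 to 1, so the soot signal is thousands of times smaller than the drop you are looking for. Optical interference becomes relevant at doses in the µg/ml range, far above yours.

With six wells per condition and three independent repeats, a twofold difference should stand well clear of ordinary scatter. Plot percent of vehicle against log concentration, using the three repeat means for your error bars, and expect the two curves to separate towards the high end.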